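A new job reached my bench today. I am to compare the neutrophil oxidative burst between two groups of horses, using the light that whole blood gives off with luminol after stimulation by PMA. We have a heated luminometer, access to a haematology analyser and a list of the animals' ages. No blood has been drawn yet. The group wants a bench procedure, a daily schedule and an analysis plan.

The schedule depends on how long each sample must be followed, so I will settle that first. Half an hour is tempting, because several other mammals peak within 10–15 minutes. Horses, with about 0.9 µM PMA at 37.5 °C, take roughly 50–60 minutes. A short run would cut off the peak, undercount the total light and leave me unable to tell delay from weakness. I will book at least 90 minutes per run, with spare time afterwards.

Each draw needs its own neutrophil count and must be in the assay within 30 minutes. My stimulated tube gets 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA. A second tube gets buffer as a substitute for the PMA. Both stay dark at 37.5 °C and are measured every 5 minutes throughout.

Before committing to the schedule, I will follow a few horses and look for a definite fall after the maximum. If the top value is one of the last, I will add time. Support for the late peak is narrow, and the protocol itself may explain part of the delay. A different species, PMA dose or temperature therefore means another pilot, and I cannot carry the timing over to isolated cells or other stimulants.

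For analysis, I will use light divided by neutrophil count, so that having more cells does not pass for having more active cells. My primary test, written down beforehand, will compare entire curves in a mixed model containing group, time and their interaction, with a random intercept for each horse and autoregressive errors. Output per cell seems to increase with age, so I will compare models with and without age by AIC or BIC.

Peak height and area under the curve will be supporting summaries. They track each other too closely to count as independent evidence.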